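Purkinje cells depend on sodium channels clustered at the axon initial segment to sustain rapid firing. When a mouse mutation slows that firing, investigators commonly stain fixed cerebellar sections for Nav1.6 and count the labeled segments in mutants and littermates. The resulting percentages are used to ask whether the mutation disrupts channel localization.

Confirm any deficit seen in paraformaldehyde-fixed tissue with glyoxal fixation and a better antibody before reporting channel loss or even reduced levels. Channel-containing segments can look empty, probably through epitope masking and weak signal. Because this error can differ by genotype, parallel processing and blind scoring do not remove it. A convincing deficit can disappear altogether.

1. Perfuse with PBS and then 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0. Leave the brain in this fixative overnight.
2. Give it one night in 10% sucrose and another in 30%. Freeze in OCT and section at 20 µm.
3. Rehydrate and block for at least two hours in 0.1 M phosphate buffer containing 10% goat serum and 0.3% Triton X-100.
4. Apply Nav1.6 and Kv1.2 antibodies in blocking buffer overnight at room temperature, having chosen the channel antibody and dilution on control sections.
5. Wash three times for ten minutes, apply secondaries for two hours, repeat the washes, and mount.
6. Find segments within the Kv1.2-positive basket cell pinceau, confirming that both genotypes have pinceaux. These are visible by postnatal day 17. Ankyrin-G suits length measurements, but its abundance in the granule layer hampers identification.
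7. Calculate 100 × Nav1.6-positive segments / Kv1.2-identified segments per animal.

By this age, controls should show Nav1.6 in nearly every segment and no detectable Nav1.2. If Nav1.6 labeling falls well short, improve detection before comparing genotypes. Matching percentages do not prove matching amounts or currents, so assess function by recording.

Evidence does not yet separate glyoxal's benefit from the antibody's, or rank it against light paraformaldehyde fixation or antigen retrieval. To check, vary fixation with the antibody and landmark held constant. Glyoxal does not rescue every antibody, and Nav1.1 may still stain poorly. The landmark is unsuitable for other neurons or before pinceaux form.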